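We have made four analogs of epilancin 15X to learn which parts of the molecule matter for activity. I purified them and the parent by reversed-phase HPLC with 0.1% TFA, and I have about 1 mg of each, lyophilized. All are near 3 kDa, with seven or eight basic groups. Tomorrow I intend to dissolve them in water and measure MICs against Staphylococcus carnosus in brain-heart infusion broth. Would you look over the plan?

Postpone the plates by four or five days. Your powders are trifluoroacetate salts, and that counterion can markedly raise epilancin MICs at concentrations that leave bacteria unaffected. Unequal carryover could also pass for a structural effect.

Treat all five identically, keeping a little of each untreated. Dissolve each milligram in 3 mL of 2 mM HCl, snap-freeze in liquid nitrogen and lyophilize overnight. Complete at least three such cycles to drive off TFA and leave the chloride. Only then prepare stocks in sterile water, measuring their concentrations afresh. Check integrity by mass spectrometry and counterion removal by fluorine NMR.

Assay twofold dilutions from 20 to 0.01 µM with 10⁵ CFU/mL, reading after 18 hours at 37 °C. The parent should fall near 0.16 µM. If an analog is far weaker, verify its exchange before interpreting the substitution.

The benefit for new analogs is an inference from the parent, so include the untreated samples in replicate at matching molarities. Differences of only twofold are within assay noise.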